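A crab physiologist who finds little hormone in a dissected organ naturally assumes that it was secreted. But ecdysis-triggering hormone sits in small, easily lost parts of the pericardial organs, which become fragile around the molt. An incomplete dissection can therefore imitate massive release.

An analyst may likewise assume that washing a lipid extract with hexane takes only fat. It takes ceramides too, increasingly as water is added to the methanol layer, probably because that layer becomes a poorer solvent for them. In each case, some target is left behind during preparation, and the remainder is taken for the whole.

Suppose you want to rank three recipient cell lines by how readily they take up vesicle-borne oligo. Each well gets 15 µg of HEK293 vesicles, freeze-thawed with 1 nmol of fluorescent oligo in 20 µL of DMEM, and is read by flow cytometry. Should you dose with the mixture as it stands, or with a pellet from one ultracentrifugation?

The second route trusts a separation to return all the material of interest, and anything it fails to return lowers the reading. The pellet is the dissected organ, and the supernatant is the hexane. All three lines could appear unreceptive, leaving you to rank noise.

An internal standard can correct a partial lipid loss, but no correction restores a signal that has disappeared. With about 15 µg of vesicles, one ultracentrifugation can remove nearly all associated fluorescence. Poor vesicle recovery is the probable reason, though cargo may also escape. Unless recovery has been verified, proceed as follows.

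1. Add the whole mixture to about 100,000 cells, in a final 250 µL with vesicle-depleted serum.
2. For each line, include untreated wells and wells with 4 µM free oligo.
3. After four hours, wash and analyse the cells.
4. Subtract each line's own free-oligo fluorescence before ranking.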